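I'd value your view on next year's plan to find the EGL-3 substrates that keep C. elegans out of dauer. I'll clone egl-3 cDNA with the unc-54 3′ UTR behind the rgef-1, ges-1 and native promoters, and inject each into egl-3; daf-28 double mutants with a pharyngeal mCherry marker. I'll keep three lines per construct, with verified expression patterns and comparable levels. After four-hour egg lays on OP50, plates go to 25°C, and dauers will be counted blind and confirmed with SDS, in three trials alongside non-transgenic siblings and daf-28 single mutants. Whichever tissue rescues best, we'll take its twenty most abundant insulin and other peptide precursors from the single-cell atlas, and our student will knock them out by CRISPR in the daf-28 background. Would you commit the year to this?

The year rests on the rescue pointing to the right precursors, so I considered what each component might do unintentionally. The unc-54 3′ UTR can encourage stray posterior intestinal expression, but you are verifying patterns. Array mosaicism and marker effects are reasonably covered by independent lines sharing one marker. SDS can miss partial dauers, though it should do so similarly across constructs, and the daf-28 single mutants will show whether 25°C leaves room to detect rescue.

The enzyme itself is more troubling. EGL-3 cleaves at basic sites common to many secreted precursors and normally works mainly in neurons. Driven by ges-1, it could process intestinal insulins that it seldom or never normally handles. Because those products act throughout the animal, they could suppress dauer without restoring the missing signal. Comparable expression would not exclude this, and the native promoter only shows that the cDNA works. The best rescue therefore identifies a tissue where EGL-3 is sufficient, which may not be where its natural substrates are made.

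Even a genuine neuronal rescue would barely narrow the search, since neurons express most peptide precursors. Transcript abundance says little about dependence on EGL-3, and a potent insulin from one sensory pair could miss your top twenty. Some abundant insulins are processed by other convertases, so their deletion could enhance daf-28 without identifying an EGL-3 substrate. Redundancy could also hide real substrates, although your sensitised background helps there.

I would not commit the year yet. I am fairly confident that the shortlist risks misleading you, though less sure that intestinal bypass will actually occur. First, delete endogenous egl-3 tissue by tissue in the daf-28 background, narrowing to neuronal subsets if appropriate, and pursue the cells where its loss increases dauer formation. Second, choose precursors from those cells by evidence of EGL-3-dependent cleavage, using peptide comparisons with and without egl-3, or tagged precursors for the poorly detected insulins. Your student can then start the knockouts from that list.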